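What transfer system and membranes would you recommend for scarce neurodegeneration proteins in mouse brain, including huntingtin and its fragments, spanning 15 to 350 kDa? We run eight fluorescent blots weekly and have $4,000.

I would buy a wet tank, such as Bio-Rad's Criterion Blotter, plus low-fluorescence PVDF and nitrocellulose. Tanks transfer 350 kDa proteins more reliably than semi-dry systems.

1. Allow roughly $2,000 for the tank and a high-current power supply, leaving the rest for consumables.
2. Use 0.45 µm Immobilon-FL routinely and 0.2 µm nitrocellulose for huntingtin fragments and targets below about 25 kDa. PVDF can lose exon 1 huntingtin while longer forms stay visible. This may not hold everywhere, so compare both membranes with a known positive.
3. Transfer large proteins from 3 to 8% Tris-acetate gels at 30 V overnight at 4°C, in Towbin buffer with 10% methanol and 0.02% SDS.
4. Transfer small proteins at 100 V for 30 to 45 minutes, chilled, with 20% methanol and no SDS.

On the first run, stain the gel and a backing membrane to reveal losses. Put your scarcest target in the 800 nm channel, where background is lowest.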